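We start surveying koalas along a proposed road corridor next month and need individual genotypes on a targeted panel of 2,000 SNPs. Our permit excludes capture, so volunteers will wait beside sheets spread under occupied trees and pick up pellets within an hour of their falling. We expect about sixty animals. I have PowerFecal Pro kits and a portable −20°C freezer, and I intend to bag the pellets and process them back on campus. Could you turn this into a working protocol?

Have your volunteers shake each fresh pellet in lysis buffer at the tree, before anything is frozen. The koala's cells lie on the surface, and washing probably gathers them while leaving most plant matter and inhibitors behind. Freezing pellets and shaving them on campus can leave well over half your loci uncalled, whereas a wash can approach the call rate of tissue.

1. Run a small pilot with several pellets from the same animals to settle shaking time and force. Train everyone to that standard.
2. Prefill tubes with 800 µL of CD1, your kit's starting buffer. Choose tubes wide enough for a pellet to move.
3. Promptly add one firm pellet, cap the tube and shake to wash the whole surface without breaking it. Soaking alone does little good.
4. Remove the pellet and keep the liquid.
5. Keep the wash cold and get it to −20°C as soon as possible. Transport it frozen and extract within a month, since longer storage is untested.
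6. Transfer the liquid directly into the kit's first step. Incubate for one hour at 65°C, vortex for seven minutes at maximum speed and complete the extraction. Elute in 100 µL and concentrate to 50 µL.
7. Calculate each sample's missingness as uncalled loci divided by 2,000. Examine the mean, the worst samples and the fraction passing your threshold. Total DNA is a poor guide because it includes microbial and dietary DNA.
8. Compare genotypes between replicate pellets, or against any archived tissue, because a called genotype can still be wrong.

Where washing is impractical, swab the fresh surface and accept occasional severe failures. Alternatively, store the pellet in ethanol, then remove it, centrifuge the liquid and extract the sediment.

The evidence is limited to fresh koala pellets, a humid climate, one kit and immediate freezing, so use your pilot to test any departure from those conditions.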